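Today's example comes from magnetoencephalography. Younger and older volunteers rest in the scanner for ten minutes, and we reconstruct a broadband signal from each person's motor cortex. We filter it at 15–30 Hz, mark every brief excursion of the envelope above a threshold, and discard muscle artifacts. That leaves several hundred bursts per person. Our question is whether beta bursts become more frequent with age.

Measure every burst's frequency in the broadband signal before you call it beta, and let the search run well outside 15–30 Hz. Why? The shorter an oscillation, the wider its spectrum. Motor cortex produces a powerful mu rhythm, and a few cycles at 12 Hz contain energy above 15. A sharper filter still passes that energy, and artifact screening has no quarrel with a real brain rhythm. Look only at the filtered trace, or only above 15 Hz, and you hide the true peak. An age difference in mu could then pass for one in beta.

So use the envelope maximum just to tell you when to look. Take a few unfiltered seconds around it, compute a time-frequency transform, and find the distinct peak at that instant, searching perhaps 6–45 Hz. Check doubtful cases against raw cycle spacing. Plot the peaks, and widen the search if they crowd a boundary. Then give separate rates below, within and above the band. You must measure the outside share in each group, since it need not be equal.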